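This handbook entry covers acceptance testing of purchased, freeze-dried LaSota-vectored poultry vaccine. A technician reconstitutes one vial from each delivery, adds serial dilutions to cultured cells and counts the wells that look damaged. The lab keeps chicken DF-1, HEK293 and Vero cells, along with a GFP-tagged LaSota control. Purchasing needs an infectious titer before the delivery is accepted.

1. Titrate on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. HEK293 may show only scattered rounding, which lowers the apparent titer, and DF-1 may look untouched despite being chicken cells.
2. On days 4 and 7, count wells with aggregates or a broken monolayer. Compare them with trypsin-treated mocks to exclude background damage.
3. Confirm readability with the vaccine itself across cells and media, because few constructs have been checked. Both construct and medium affect visibility, so a GFP control can make unsuitable cells seem adequate.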